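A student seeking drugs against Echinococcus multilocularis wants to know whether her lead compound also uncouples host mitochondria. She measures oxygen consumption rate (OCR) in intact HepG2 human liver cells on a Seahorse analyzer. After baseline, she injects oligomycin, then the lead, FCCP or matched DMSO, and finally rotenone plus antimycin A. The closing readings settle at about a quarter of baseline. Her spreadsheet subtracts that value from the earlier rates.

**Question 1. When would this subtraction mislead her, and does that apply here?**

It misleads when the inhibitors fail to suppress mitochondrial respiration. One laboratory has observed that intact E. multilocularis germinal layer cells show no response to them, although FCCP still works. The remainder then cannot be assumed to be non-mitochondrial, and uncoupling is measured as the fractional rise over each well's uncorrected pre-injection rate.

Her wells contain human cells whose OCR falls to a clear plateau in the expected range. The inhibitors have worked, so her spreadsheet is right.

**Question 2. How should she analyze the plate?**

She first checks the cell-free background wells, then takes each sample well's final plateau as its non-mitochondrial OCR. Subtracting this from the last baseline reading gives basal mitochondrial respiration. Subtracting it from the rate after oligomycin gives proton leak, and subtracting it from the rate after the test injection gives stimulated mitochondrial respiration.

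She normalizes these values to cell number or protein and compares the lead with DMSO and FCCP on the same plate. An uncoupler should raise respiration despite oligomycin, and in these cells the final inhibitors should abolish that rise. She titrates the lead and FCCP separately, completes at least three independent experiments, and reports each peak with its concentration.

**Question 3. What further evidence should she collect?**

She should test for loss of mitochondrial membrane potential. She treats fresh cells with the lead at a concentration that raises OCR, alongside FCCP and DMSO controls. She then loads a low, non-quenching concentration of the dye TMRE and images all conditions with identical settings. Reduced fluorescence per cell area, combined with increased mitochondrial OCR, would support uncoupling in host cells. Whether the lead does the same in the parasite requires a separate experiment.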